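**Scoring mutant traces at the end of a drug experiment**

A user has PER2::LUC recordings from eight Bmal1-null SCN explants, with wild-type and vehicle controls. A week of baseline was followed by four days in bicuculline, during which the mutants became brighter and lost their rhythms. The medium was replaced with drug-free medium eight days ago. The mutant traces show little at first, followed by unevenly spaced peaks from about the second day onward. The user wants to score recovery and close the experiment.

Score the recordings you have. A single washout is misleading when Bmal1-null explants have spent days in the cAMP pathway inhibitors MDL-12,330A or H-89. Those explants usually stay arrhythmic until the medium is changed again, so they need another transfer and at least another week of recording. The drug here was bicuculline, after which mutants normally resume cycling within one to two days. Your traces fit that course, and there is no reason to add a second washout.

1. Confirm that the eight days since the medium change cover several of each explant's longest baseline cycles. That should be ample for most explants, even allowing for the initial delay.
2. Subtract slow drift from the baseline and recovery segments in the same way. Bicuculline raises luminescence while abolishing mutant rhythms, so brightness says nothing about whether a slice is cycling.
3. Mark the peaks in each corrected trace. Require repeated peaks, and do not accept a solitary rise just after the medium change. Do not count the quiet first day or two as failure.
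4. Calculate the time between successive peaks and compare these intervals with the same explant's pretreatment values. Untreated mutants average around 18 hours, with a spread of five or six hours, so uneven spacing is expected. Demanding a stable 24-hour period would reject real recovery.
5. Apply the same procedure to the controls. Wild-type intervals should be close to 24 hours, and vehicle-treated mutants show how much the intervals vary after a medium change without any drug.
6. Report the fraction of explants that recovered in each group, the time at which repeated peaks resumed, and the intervals before and after treatment.

Explants with recurring peaks comparable to their baseline can be recorded as recovered after one washout. You can then run any planned viability checks and end the experiment.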